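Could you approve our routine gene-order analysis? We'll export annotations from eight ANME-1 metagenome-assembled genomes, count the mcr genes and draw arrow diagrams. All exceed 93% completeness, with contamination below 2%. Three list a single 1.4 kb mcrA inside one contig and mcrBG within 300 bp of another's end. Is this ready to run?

Poor overall bin quality is the usual objection, and your scores answer it.

However, you're treating a list of recognised objects as everything present, when an altered form may give no signal. Botanists meet this with phloroglucinol, which stains mainly one component of lignin and can leave lignified tissue almost blank. For you, the blank would be a gene clipped by a contig end and skipped by the caller. Three diagrams could show one displaced mcrA where there are two.

Add a step first. In ANME-1, that short gene may be an extra, truncated copy, with the operon copy reduced to an unannotated fragment. Look for XerC/XerD-type integrases around it, and run a six-frame search of the raw DNA beyond mcrG against full-length ANME-1 McrA. Where both turn up, draw a probable mcrBGA operon interrupted by assembly, plus the separate copy. Where too little DNA remains to search, mark copy number unresolved.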